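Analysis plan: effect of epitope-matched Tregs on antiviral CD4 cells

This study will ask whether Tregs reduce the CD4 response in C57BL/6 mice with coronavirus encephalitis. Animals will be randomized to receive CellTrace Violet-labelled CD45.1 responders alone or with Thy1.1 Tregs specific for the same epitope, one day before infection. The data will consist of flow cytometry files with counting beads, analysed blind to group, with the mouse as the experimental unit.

Sampling. Separate cohorts from both arms will be harvested on days 3, 4 and 5 after infection, and each mouse will supply draining cervical nodes, spleen and brain. This matters more than any other choice in the plan. In this model, Tregs raise node counts and dye dilution on day 3 while reducing counts elsewhere, so that sample alone would give an effect of the wrong sign.

Gating. Responders will be defined as live, single CD4 cells that carry CD45.1 and lack Thy1.1, which removes transferred Tregs.

Counts. Each organ total will be calculated as responder events × (beads added ÷ beads acquired) ÷ fraction of organ stained. Sparse brain counts before day 5 are expected and will not be treated as failed preparations.

Division. Dye profiles will be compared in node and spleen. Cells beyond the last resolvable peak, at about nine divisions at most, will form one bin. No expansion index will be reported for samples with few undivided or few divided cells.

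Comparisons. For every tissue and day, we will report the ratio of responder counts with Tregs to counts without them, with a confidence interval. Days will not be pooled, because opposite effects in the node could cancel. We expect the node ratio to be above one on day 3, below one on day 4 and above one on day 5, with spleen and brain ratios below one throughout.

Interpretation. Fewer, less-divided responders in both node and spleen will support suppression on that day. A node excess paired with a deficit elsewhere will be described as suggesting retention. We will conclude that the Tregs suppress the response if spleen and brain counts are reduced across the series and node division is inhibited on days 4 and 5, including when node counts exceed those of controls.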